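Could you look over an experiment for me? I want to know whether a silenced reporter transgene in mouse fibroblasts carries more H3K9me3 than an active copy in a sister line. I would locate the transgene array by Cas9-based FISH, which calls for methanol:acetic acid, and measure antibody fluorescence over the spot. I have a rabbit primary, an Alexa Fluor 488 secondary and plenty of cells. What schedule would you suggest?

Most people would begin with the FISH fixative and add antibodies later. In human cell lines, that sequence removes most γH2AX foci and turns H2B diffuse and peripheral, while staining beforehand preserves both patterns. Your mouse H3K9me3 may suffer similarly, making the two transgenes look alike, and reversing the steps costs little.

On the first day, fix for 5 minutes in methanol at −20°C and wash three times with PBS. Block with 1% BSA for an hour at 37°C, then leave the primary on overnight at 4°C.

Next morning, wash and give the secondary an hour at room temperature. Only now apply fresh, cold 1:1 methanol:glacial acetic acid, for 20 minutes at −20°C. Wash three times and run FISH.

Findings vary from one group to another, so spend some spare cells comparing this schedule with acid-first and methanol-only coverslips. Judge pattern and contrast, and look again after FISH. If the late-acid coverslips keep the methanol pattern, use this schedule for both lines, with identical thresholds set on completed samples.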